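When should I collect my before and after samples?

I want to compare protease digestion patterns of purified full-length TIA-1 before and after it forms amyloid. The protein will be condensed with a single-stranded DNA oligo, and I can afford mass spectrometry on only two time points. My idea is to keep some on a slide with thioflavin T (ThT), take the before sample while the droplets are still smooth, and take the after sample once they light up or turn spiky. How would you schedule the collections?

Schedule them from a fluorescence curve of the whole mixture. With this protein and DNA, droplets glow as soon as they form and look no different to the eye once the sample contains fibrils. Your smooth "before" sample could already hold amyloid, and your cue for the "after" sample might never come.

1. Set up the mixture under the conditions you will use for the digests, and follow bulk ThT in a plate reader or fluorometer from the moment of mixing.
2. Run oligo plus dye as the blank. If you can get it, also run TIA-1 with residues 336–360 deleted. It makes droplets that stain, but no detectable fibrils.
3. Let the signal rise clearly above the controls and flatten. Note when it is halfway up, and repeat with independent preparations to learn how much that time varies. If it climbs in two stages, give each its own half-time.
4. Examine freshly mixed and plateau material by negative-stain electron microscopy, looking for fibrils that are new in the older sample. If the grids and the curve disagree, settle the matter with another assay before paying for mass spectrometry.
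5. Photograph the droplets at both ages with identical, non-saturating settings, purely as a record.

Two things matter when you interpret the digests. ThT signal is not a measure of the fraction converted, so the midpoint need not be half fibril and the plateau need not be all fibril. Also, the bulk reading cannot locate the fibrils. They might lie mostly outside the droplets, although that is only one possible explanation for the unchanged images, so don't assume that isolating the droplets would capture them.

Collect the whole mixture straight after mixing for "before" and on the plateau for "after", and submit the pair once microscopy confirms new fibrils.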